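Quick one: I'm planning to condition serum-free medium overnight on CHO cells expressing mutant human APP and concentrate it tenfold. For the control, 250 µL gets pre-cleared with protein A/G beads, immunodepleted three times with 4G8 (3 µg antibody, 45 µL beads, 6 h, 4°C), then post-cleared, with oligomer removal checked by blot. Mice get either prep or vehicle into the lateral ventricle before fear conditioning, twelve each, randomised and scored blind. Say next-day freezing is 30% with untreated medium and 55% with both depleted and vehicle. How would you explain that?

Untreated medium lowers freezing by 25 points, and depletion brings it all the way back to the vehicle level. So the activity leaves with the depletion, and the remaining concentrated CHO material has no detectable effect of its own.

These cells also shed plenty of soluble APP, which can influence memory, so I'd ask whether you are pulling that out too. For that to explain the rescue, 4G8 would have to capture it. But 4G8 recognises roughly residues 17–24 of amyloid-beta, while sAPPα ends at residue 16 and sAPPβ ends just before the amyloid-beta sequence begins. Neither carries the epitope. It would be a real concern with an N-terminal antibody such as 6E10, which does bind sAPPα. Here, apart from modest nonspecific losses on the beads, soluble APP should be present in both preparations, and your depleted group behaves just like vehicle.

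4G8 takes out monomer and other fragments bearing that epitope along with the oligomers, so the depletion doesn't identify the exact active species, although oligomers are the likeliest. Dosing before training also fits an effect on either learning or early consolidation.

With the blot confirming removal, I'd explain it as secreted amyloid-beta species in the medium impairing fear memory formation, and their removal with 4G8 preventing the deficit.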